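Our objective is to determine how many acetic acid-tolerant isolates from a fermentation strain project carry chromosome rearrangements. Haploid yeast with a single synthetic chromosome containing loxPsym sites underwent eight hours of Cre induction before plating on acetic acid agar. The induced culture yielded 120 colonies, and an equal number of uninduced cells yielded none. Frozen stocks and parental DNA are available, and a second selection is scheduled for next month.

The natural first move is to score all 120 as rearranged because the control was blank. However, that plate cannot measure background in the induced culture, where the cost of recombination favors cells that avoided it. These could account for over half our isolates. That expectation has little evidence behind it, so we will check directly.

1. We will draw 40 isolates at random and compare them with the parent by PCR across loxPsym sites, calling the fraction with changes p.

2. We will sequence up to ten PCR negatives, using split reads and coverage to find their rearranged fraction, q.

3. We will report p + (1 − p)q, both sets of counts, and an interval reflecting both samples. Untested stocks will be labeled as candidates.

4. Before the second selection, we will install a wild-type loxP cassette that Cre inverts from Ura+ to Leu+, and set induction length from switching and survival. Plates will lack leucine and contain just enough acid to stop the parent.

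5. We will genotype those survivors separately, since the cassette records only Cre activity.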